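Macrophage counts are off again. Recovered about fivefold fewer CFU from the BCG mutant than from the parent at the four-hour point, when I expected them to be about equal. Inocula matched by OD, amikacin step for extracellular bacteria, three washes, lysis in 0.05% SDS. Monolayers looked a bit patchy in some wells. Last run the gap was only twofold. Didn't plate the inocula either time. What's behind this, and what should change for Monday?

My first suspect is unequal viable inocula, because OD is a poor guide when BCG strains clump differently, and that would explain a gap that varies between runs. Next is the SDS, which may kill a mutant with a weakened envelope, especially if lysates sit for varying times. Lost macrophages could contribute if the patchy wells were mostly the mutant's. Greater amikacin sensitivity or a real uptake defect comes after those.

For Monday, use mid-log cultures, wash them, and remove clumps by spinning at about 100 g for five minutes. Measure the OD of the supernatant afterwards, then dilute to an MOI of about 1 to 5. Plate both inocula in triplicate and express recovery as a percentage of input.

Replace the SDS with 0.1% Triton X-100 for ten minutes, staggering wells to keep the timing equal. Dilute straight away in PBS with 0.05% Tween 80. Wash the monolayers gently down the wall with warm medium, a few wells at a time so they don't dry, and use at least three wells per strain. Photograph them before and after washing, and count nuclei in spare wells, including uninfected ones. Patchiness there too points to seeding or handling, while loss only after infection suggests clumps or too high a dose.

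Alongside, expose each strain without macrophages to buffer, SDS, Triton and amikacin at your assay concentrations and times, washing out the drug before plating. A mutant-specific drop identifies the harmful step. If it's amikacin, rely on washes alone, accepting some surface-bound bacteria, and if both detergents kill, lyse in sterile water.

Colonies will take about three weeks, so fix a set of coverslips at four hours and count fluorescent or acid-fast bacteria per macrophage for an earlier clue. Equal numbers with fewer CFU point to viability or recovery. If the gap survives input correction and clean controls, it's probably a real phenotype, and inside/outside staining will help separate poor uptake from early killing.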